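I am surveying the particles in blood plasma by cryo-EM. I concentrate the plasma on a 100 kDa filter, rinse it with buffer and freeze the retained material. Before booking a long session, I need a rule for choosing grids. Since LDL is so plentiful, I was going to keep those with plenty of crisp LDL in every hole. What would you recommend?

Most people would screen for abundant LDL first, but that rejects good grids. Even after rinsing, the filter retains enough protein to obscure LDL in projection.

Instead, pass thin vitreous ice showing discernible VLDL, which appears as filled 30–80 nm spheres without a bilayer. Accept graininess, expect only occasional small vesicles, and label 18–25 nm candidates as putative LDL.

For clearer VLDL and vesicles, use a 35 nm size exclusion column. It also depletes LDL, so to size LDL, pilot density ultracentrifugation or use NMR.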